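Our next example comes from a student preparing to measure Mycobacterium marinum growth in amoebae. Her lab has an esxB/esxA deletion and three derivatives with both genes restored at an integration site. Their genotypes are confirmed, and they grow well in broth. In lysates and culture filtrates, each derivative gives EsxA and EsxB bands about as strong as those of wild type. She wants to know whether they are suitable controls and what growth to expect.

Intracellular growth appears to need less EsxA than a blot can detect. That matters when a genetically correct clone has a faint or missing band, because it may still grow like wild type. Her clones all have strong bands, however, so the detection limit does not affect her decision. Genotype and expression agree, and the ordinary reading holds. She should keep all three, expect roughly wild-type growth, and confirm it by infecting alongside wild type and the deletion at similar starting loads.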